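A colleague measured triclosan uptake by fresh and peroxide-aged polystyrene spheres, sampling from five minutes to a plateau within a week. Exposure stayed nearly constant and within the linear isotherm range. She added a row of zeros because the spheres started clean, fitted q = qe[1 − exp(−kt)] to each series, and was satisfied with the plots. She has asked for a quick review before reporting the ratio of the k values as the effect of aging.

The ratio is not ready to report. While diffusion layers build up inside polystyrene, uptake can run well above its steady-state rate and supply as much as half the final load. Her equation can follow that only by increasing k, at worst by roughly an order of magnitude, and the plot may barely show it. Aging can change this bias, so even the direction of her effect is uncertain.

She should delete the row of zeros and fit q = qe − (qe − q0)exp(−kt), with q0 adjustable. Both changes matter, since the zeros would drag q0 down and push k back up.

Next she should fit dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)], integrating from zero with positive parameters. She can try several relaxation times τ, starting the initial rate r0 near q0/τ. If this reliably cures the early misfit, she should use its k. If the burst was over by five minutes, the free-intercept value is appropriate. An improved fit would not prove the mechanism, and indistinguishable fits call for reporting a range.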